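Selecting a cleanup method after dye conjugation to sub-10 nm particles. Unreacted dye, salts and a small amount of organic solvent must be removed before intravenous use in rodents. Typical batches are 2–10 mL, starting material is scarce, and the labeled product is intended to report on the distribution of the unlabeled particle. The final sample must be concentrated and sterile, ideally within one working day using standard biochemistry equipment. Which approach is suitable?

Use Sephadex G-25 desalting columns, which remove dye, salts and solvent with little risk of changing the particle size distribution. Equilibrate PD-10 columns in sterile saline or PBS, load 2.5 mL each and elute with 3.5 mL. Test recovery on a small aliquot first.

Concentrate in a prerinsed 3 kDa centrifugal filter, since larger cutoffs can lose the smallest particles and alter biodistribution. Finish with a small, low-binding 0.22 µm filter and a buffer chase. Allow about half a day.

Check the spin filtrate for fluorescence, and repeat the column if dye remains. If particles stick to the resin, use five or six 3 kDa washes instead. Before dosing, check for dye release in serum and compare size and charge with both original and identically processed unlabeled particles. Near the renal threshold (roughly 6 to 8 nm), DLS can miss shifts that may alter distribution, so compare Taylor dispersion size and blood clearance with the original once.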